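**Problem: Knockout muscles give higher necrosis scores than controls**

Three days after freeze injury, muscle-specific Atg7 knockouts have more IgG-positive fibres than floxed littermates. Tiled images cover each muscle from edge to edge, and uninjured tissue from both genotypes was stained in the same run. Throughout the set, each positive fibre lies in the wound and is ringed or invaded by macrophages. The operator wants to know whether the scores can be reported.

**Assessment.** Hastily dismissing these scores as a permeability artefact would discard real necrosis. That artefact is a concern when autophagy-deficient or otherwise fragile muscle contains IgG-positive fibres that look healthy, retaining their size, outline and peripheral nuclei in tissue free of infiltrate. Such fibres may recover, and they need their own category and a later check. In these images, every positive fibre is in the wound with macrophages around or inside it, so the standard reading holds.

**Action.** Complete the ordinary analysis.

1. Confirm that the cutoff for each genotype came from its own uninjured tissue and that scoring was blind.
2. Express positive fibres as a percentage of all fibres in the section, giving one figure for each animal.
3. Trace the infiltrated wound, record its area, and divide the positive count by that area.
4. Compare genotypes and report the outcome as necrosis present on day 3.

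When describing the excess, remember that dead fibres can accumulate because more die or because macrophages clear them more slowly.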